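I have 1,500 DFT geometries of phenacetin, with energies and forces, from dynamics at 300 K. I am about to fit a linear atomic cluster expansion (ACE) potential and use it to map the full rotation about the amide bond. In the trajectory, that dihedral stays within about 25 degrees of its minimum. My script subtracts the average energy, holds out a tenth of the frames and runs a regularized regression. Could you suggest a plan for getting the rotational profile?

First, replace that average with isolated-atom energies. Compute E0 for carbon, hydrogen, nitrogen and oxygen in their ground spin states, with your existing DFT settings. Fix the one-body terms to those values and fit E_total − Σ N_Z E0(Z), where N_Z counts atoms of element Z, together with the forces. The targets should be several negative eV per atom. Leave them uncentered and switch off the intercept.

ACE interactions vanish when atoms separate, so your present script declares loose atoms as stable as phenacetin. Atomic references make the fit build a deep well, which probably helps the energy climb away from the data. Most of your rotation is unsampled, and a centered fit can put a drop where the barrier belongs, even with every bond intact. Its held-out error may be slightly lower, so don't let that decide.

Next, tune the regularization against validation errors and a few extended DFT scans. The evidence for this choice is limited to small molecules, and the barrier may come out high, so verify fresh points near the top.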